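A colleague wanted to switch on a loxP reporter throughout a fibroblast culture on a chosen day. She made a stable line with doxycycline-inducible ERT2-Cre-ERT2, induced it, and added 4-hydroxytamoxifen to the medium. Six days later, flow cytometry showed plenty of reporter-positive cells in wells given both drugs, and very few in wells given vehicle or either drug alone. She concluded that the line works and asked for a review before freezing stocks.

Her conclusion is sound, and she should keep the construct.

Anchoring Cre at both ends becomes a concern when the anchors are attached through PhoCl and must be cut off by light. In stable, inducible cells, that arrangement can change colour without recombining DNA, perhaps because too few molecules separate at both sites. The remedy there is full-length Cre followed by one PhoCl and two ERT2 domains.

Her enzyme, however, is activated by 4-hydroxytamoxifen. The ligand binds ERT2 and lets the whole fusion enter the nucleus, so nothing has to be cleaved. Placing ERT2 at both ends is an established way to keep background low in this setting. She also measured reporter switching itself, included the single-drug controls, and waited long enough for leak to show.

She can proceed in the ordinary way by choosing the lowest drug doses that switch enough cells, recording the background, and freezing early-passage stocks from untreated cultures. Repeating the same four conditions on a thawed vial will confirm that the stocks behave as expected.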